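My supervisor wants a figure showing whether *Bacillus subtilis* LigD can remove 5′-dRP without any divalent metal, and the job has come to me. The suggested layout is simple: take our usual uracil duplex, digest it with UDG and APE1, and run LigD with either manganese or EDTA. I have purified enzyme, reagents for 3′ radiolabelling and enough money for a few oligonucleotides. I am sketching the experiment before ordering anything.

The difficulty is that metal would have two roles. Our digested duplex has a one-base gap, which this LigD seems to need filled before its lyase acts. Without nucleotide, I would expect two blank lanes. With nucleotide, only the manganese lane could fill, and I would wrongly call the lyase metal-dependent.

So I should build DNA that needs no synthesis. I will order a template and two abutting strands that pair with all its bases. The downstream strand gets the 3′ label and one additional, unpaired, 5′-phosphorylated deoxyuridine, which UDG alone turns into a dangling dRP. A dideoxy upstream end will prevent sealing while allowing release.

My nucleotide-free reactions will hold 0.5 nM DNA and 60 nM LigD, with either 0.6 mM MnCl₂ or EDTA. After 30 minutes at 30°C, they get 100 mM fresh NaBH₄ on ice, then 20% urea-PAGE. I will calculate products/(products + leftover dRP), including any adenylated band, and correct for no-enzyme loss.

I expect release in both, with more in manganese. Support for the filling requirement is slim, so I will run the gapped duplex alongside.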